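Can a rinse make an experiment dirtier? Print gene-delivery vectors as tiny separate spots, seed cells on them, and rinsing can leave more cells with their neighbour's construct. Possibly the liquid drags vector or barely attached cells along, though that is untested. What generalises is that where you find something may reflect how you washed it.

Now take a problem in development.

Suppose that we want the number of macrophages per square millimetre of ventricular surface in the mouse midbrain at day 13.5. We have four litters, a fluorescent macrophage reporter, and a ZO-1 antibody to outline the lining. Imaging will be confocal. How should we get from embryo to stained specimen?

Notice that what we're counting is perched on a surface, with fluid above it. A grip that is adequate in quiet conditions can fail once we start exchanging solutions. Our lining is the printed dish, and our macrophages are its loose passengers. Left bare, they will probably be undercounted, as they are in the forebrain, and some may seem to have been floating all along.

You might trust cryosections on slides, but those lose and shift the cells too. Nor can we simply skip the washes, as the array maker can. So embed the brain in agarose, ventricles unopened, and cut half-millimetre vibratome slices. Then embed each slice a second time, before any immunostaining. That cover keeps counts and positions close to life. For this region, confirm it by imaging the reporter before and after staining, and count away from the cut faces.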